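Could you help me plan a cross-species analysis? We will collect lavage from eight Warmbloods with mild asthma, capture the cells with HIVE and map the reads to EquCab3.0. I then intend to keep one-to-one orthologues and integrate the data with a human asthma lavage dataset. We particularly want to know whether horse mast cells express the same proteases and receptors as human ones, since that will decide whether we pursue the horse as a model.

Resolve the horse gene labelled RET before you filter orthologues. It is one of the best markers of horse lavage mast cells under at least one of the EquCab3.0 annotations, including on your platform. The likeliest explanation is that a tryptase received that symbol. Its protein is described as closely resembling human tryptases, whose usual symbols are reportedly missing. Your pipeline could therefore produce two false differences, with horses seeming to lack tryptase and to express an extra receptor kinase.

Here is the plan.

1. Save the annotation and protein files that correspond to your matrix. Do this for either NCBI or Ensembl, as the label's distribution among releases is uncertain.

2. Cluster the horse cells alone, before removing any genes for integration. Identify mast cells with MS4A2 and FCER1A, and see whether their 25 highest markers by log2 fold change include RET. If so, regard it as probable tryptase while you confirm it.

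3. Find the records for RET, TPSAB1 and TPSB2. Where tryptase is already named and counted, work with that record.

4. Run the decisive test by aligning the RET protein to human NP_003285.2 and NP_077078.5. Call it tryptase if it is highly similar, is approximately 275 amino acids long, preserves the His-Asp-Ser triad and has its counts in your mast cells. Should it be a kinase of approximately 1,100 amino acids, retain the name and use the human sequences to search for the tryptase locus.

5. Handle tryptase outside your one-to-one filter. It is still unknown whether the counts labelled RET reflect TPSAB1, TPSB2, another tryptase or a mixture, so a family-level comparison is the sensible one.

If the test indicates tryptase, break the pairing with human RET, show the feature as "tryptase (annotated as RET)", and compare it with the combined human tryptase counts before you judge the model.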